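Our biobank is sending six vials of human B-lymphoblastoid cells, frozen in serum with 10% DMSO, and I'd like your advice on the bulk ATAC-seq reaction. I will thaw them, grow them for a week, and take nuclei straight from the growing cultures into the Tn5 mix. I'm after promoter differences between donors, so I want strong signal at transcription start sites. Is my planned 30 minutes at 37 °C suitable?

Yes, it is. The temperature needs changing when B cells have been fixed with formaldehyde: there, 37 °C costs promoter signal, and 55 °C improves transcription start site enrichment about 1.5-fold at the expense of extra mitochondrial reads. Your nuclei come directly from living cultures, and their earlier storage in DMSO involves no crosslinking. They are native, and in native B-cell nuclei 55 °C lowers enrichment. Lyse and wash as you normally do, tagment all six samples at 37 °C for 30 minutes, and go on to purification and amplification.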